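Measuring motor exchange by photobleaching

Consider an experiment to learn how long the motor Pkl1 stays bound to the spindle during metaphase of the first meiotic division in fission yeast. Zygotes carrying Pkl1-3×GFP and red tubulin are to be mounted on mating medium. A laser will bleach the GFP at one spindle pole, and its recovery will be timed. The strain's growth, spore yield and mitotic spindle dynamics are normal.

Taken at face value, the recovery time would pass off an altered metaphase as normal. In fission yeast, this fusion makes meiosis I metaphase longer and its spindle shorter, which routine health checks miss. Whether exchange also changes is an open question.

Before bleaching, film about 20 zygotes with the tag and 20 without, sharing one medium and tubulin marker. Compare spindle length and duration in assembly, metaphase and anaphase separately, and bleach only in phases that agree. For metaphase, try another tag and adopt it only once it passes this comparison.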